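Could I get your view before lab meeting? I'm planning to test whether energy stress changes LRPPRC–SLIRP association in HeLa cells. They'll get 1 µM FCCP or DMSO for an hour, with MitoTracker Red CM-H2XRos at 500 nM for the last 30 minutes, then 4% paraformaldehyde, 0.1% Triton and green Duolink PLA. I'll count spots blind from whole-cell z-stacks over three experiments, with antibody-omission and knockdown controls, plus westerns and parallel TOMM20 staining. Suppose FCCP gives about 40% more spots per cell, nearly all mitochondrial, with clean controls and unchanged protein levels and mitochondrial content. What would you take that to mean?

A 40% rise could reflect more complex, but I'd first ask what else differs between the two sets of cells by the time the antibodies arrive. Protein abundance and mitochondrial mass are covered by your westerns and TOMM20. FCCP does block import, so precursors could accumulate outside mitochondria, but an hour's synthesis is small beside the existing pool, and your spots are nearly all mitochondrial.

Shape deserves a thought, because FCCP fragments and swells mitochondria, which might separate merged spots or improve antibody access to the matrix. Whole-cell stacks deal with redistribution between planes, though they don't entirely exclude those effects. I'd keep that as a secondary possibility.

The difference that worries me most is the MitoTracker. Once oxidized, CM-H2XRos is a cation that accumulates according to membrane potential, and you add it half an hour after FCCP has begun collapsing that potential. Control mitochondria will concentrate it heavily from a 500 nM bath, while treated ones will take up far less. Its chloromethyl group then attaches to thiols, so it stays through fixation and Triton, in the very compartment containing LRPPRC and SLIRP. There it could modify the proteins, hinder antibody binding or disturb mitochondrial function, and a red dye close enough to the green label could also dim spots below your threshold. Any of these would lower the DMSO count and look like an FCCP-induced increase. Omission and knockdown controls would still be clean, because they establish specificity without testing whether detection is equally efficient in both arms.

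So I would read the result as more detectable PLA signal after FCCP, with increased association still unproven. I'm confident the dye loading will be unequal, but much less sure it could account for the whole 40%. Leave MitoTracker out of the quantified samples and locate mitochondria with TOMM20 after fixation. If the rise persists without dye, you will have a reasonable case for increased proximity following uncoupling.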